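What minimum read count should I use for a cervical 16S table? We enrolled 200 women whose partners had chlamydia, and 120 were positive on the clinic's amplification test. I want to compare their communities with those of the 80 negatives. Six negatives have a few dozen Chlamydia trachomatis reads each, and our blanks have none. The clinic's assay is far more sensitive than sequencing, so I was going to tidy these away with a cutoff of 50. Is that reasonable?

Best answer: Hold off on the cutoff, because most of those six women are probably infected. The clinic's detection limit applies only to material that reached its tube, and a different swab can collect organisms that the diagnostic swab missed.

The infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], with prevalence p, clinical sensitivity Se and specificity Sp. At your 60% prevalence, with near-perfect specificity, sensitivities from 98% down to 90% give about 3% to 13%. Your 7.5% fits comfortably.

Run replicate C. trachomatis qPCR on separately extracted cervical specimens from the six, plus endometrial specimens if you have them. Include blanks and some women negative by both methods. The evidence that most such cases confirm is thin, so those controls matter: if they amplify about as often, you have confirmed nothing. Also check whether the six sat beside high-burden wells.

Move confirmed women into the infected group, and repeat the comparison with the original labels as a sensitivity analysis. Leave all 120 positives where they are, since 16S misses many real infections.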